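When two functions rely on the same component, removing one can damage both and inflate its apparent importance.

**Polymerase.** Deleting a flexible loop from a DNA-copying enzyme cripples it, so the loop seems vital. However, the customary boundaries also remove a hinge residue that touches DNA. Restoring that residue alone restores activity in the assay.

**Secretion.** *Legionella* lacking the adaptor IcmS should lose only adaptor-dependent protein export. In stationary phase it also loses DotL, a central part of the exporter, so other cargo falsely appears to need the adaptor.

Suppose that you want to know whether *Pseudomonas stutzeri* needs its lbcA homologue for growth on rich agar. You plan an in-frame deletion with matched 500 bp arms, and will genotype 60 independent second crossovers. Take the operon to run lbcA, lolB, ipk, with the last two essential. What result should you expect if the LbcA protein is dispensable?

| Case | Intended loss | Additional loss | Overrated part |
|---|---|---|---|
| Polymerase | Loop | Hinge | Loop |
| Secretion | IcmS | DotL | IcmS |
| Operon | LbcA | Possibly lolB and ipk expression | LbcA |

Ideally you would get about thirty mutants, but you may get none. That would put their frequency below about 5% without showing that LbcA is essential.

In-frame deletions can fail upstream of essential genes. Sparse evidence from *P. aeruginosa* says that this one does, while an aacC1 gentamicin cassette is tolerated only in the operon's direction, perhaps by supplying transcription. Whether *P. stutzeri* agrees needs testing.

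Build the co-oriented replacement with its own promoter and no terminator, leaving lolB's ribosome-binding site and start intact. Counterselect with gentamicin, verify loss of vector and target, and keep the cassette in the finished strain.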